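Peak picking in metabolite mass spectrometry should supply enough related ions to establish a compound's mass. On centroided TripleTOF data, centWave's default intensity threshold keeps the main ion but often deletes its faint partners, and the assignment fails.

PCR screening of fly transposon excisions should find mutants. However, a line with a normal-sized band can still lack the protein, possibly through a small, distant regulatory lesion. Both screens demand a sign that some real cases lack.

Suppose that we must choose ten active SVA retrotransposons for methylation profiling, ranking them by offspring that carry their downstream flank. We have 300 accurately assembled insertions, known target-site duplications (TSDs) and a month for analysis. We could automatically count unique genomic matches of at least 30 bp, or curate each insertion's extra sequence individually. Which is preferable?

The automatic route decides by cutoff, and cutoffs consistently penalise whatever produces slight or unconventional evidence. Brief flanks would vanish like the faint ions or the subtle mutants. A source could then rank low simply because its offspring carry little DNA or resemble one another.

Choose curation. These 3′ transductions can be about 9 bp, often consisting of the source's TSD, while longer ones may also match sibling insertions. Shortlist parents by subfamily and shared variants, and credit one when the short segment matches the start of its flank, just after the tail. For multiple hits, remove probable copies, recognised by a following poly(A) or a TSD pair shared with an SVA, and seek the source upstream of the remaining origin.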